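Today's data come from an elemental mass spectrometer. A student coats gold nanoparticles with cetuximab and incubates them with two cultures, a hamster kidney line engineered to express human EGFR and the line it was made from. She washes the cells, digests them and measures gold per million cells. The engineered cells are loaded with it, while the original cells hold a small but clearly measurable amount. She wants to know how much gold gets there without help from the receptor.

You might point to the original cells, but who showed that they lack EGFR? Cetuximab misses mouse EGFR, yes, but a hamster is not a mouse. Hamster kidney cells can give a cetuximab-blockable signal, around a hundredth of the engineered signal, probably through their own receptor. That hardly dents her big number, yet it could be most of her small one.

So have her give both lines vehicle, particles, and particles plus free cetuximab. The antibody goes in an hour early and stays in. She can start near 80 µg/mL and titrate until inhibition levels off. After subtracting each line's vehicle blank, call the unblocked gold U and the blocked gold B. In each line, B is the background she asked for, and U − B is receptor-dependent.

The hamster evidence is thin and does not come from gold particles, so she needs checks. An isotype antibody should do nothing, and gold bearing an irrelevant antibody should read near B. Staining the parental cells can support a role for hamster EGFR, but only knockdown or knockout confirms it.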